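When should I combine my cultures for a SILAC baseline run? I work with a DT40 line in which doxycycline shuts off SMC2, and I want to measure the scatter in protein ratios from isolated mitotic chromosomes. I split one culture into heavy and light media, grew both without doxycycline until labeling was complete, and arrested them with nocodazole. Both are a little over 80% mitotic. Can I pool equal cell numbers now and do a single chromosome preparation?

Yes, pool equal numbers of cells now and take them through lysis and the gradients together. Both labels will then share every handling loss.

Pooling cells causes trouble when one population's chromosomes survive isolation less well than the other's. That appears to happen once condensin is depleted, when roughly half of the mutant material can go missing and scaling to histones may not recover meaningful ratios. However, neither of your cultures received doxycycline. Both still express SMC2 and differ only in isotope label, so there is no reason for either to be lost preferentially.

Check that the core histones sit near 1:1, and calculate log2(R_protein/R_H4) with R as light/heavy. The values should center near zero. After you exclude obvious contaminants such as keratins, their spread is the baseline you want.

If you later add doxycycline to one side, purify the two separately and combine equal DNA masses before normalizing to H4. That design will need its own replicates, because today's baseline leaves out variation between isolations.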